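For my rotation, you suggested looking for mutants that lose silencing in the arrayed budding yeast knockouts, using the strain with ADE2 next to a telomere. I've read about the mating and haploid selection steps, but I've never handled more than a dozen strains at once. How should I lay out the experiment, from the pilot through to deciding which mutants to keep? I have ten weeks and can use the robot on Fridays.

Spend weeks 1 and 2 piloting one plate, with the parent and a silencing-defective control, to get red versus white working on low adenine. Check first that your cross selects both the reporter and an ade2 deletion, since the library's own ADE2 makes everything white. Expect sir2, sir3 and sir4 knockouts to drop out because they can't mate.

Screen in weeks 3 to 7, in duplicate at 384 density, pinning each Friday and refrigerating grown plates between steps, except during sporulation. Start the pilot cross immediately, label plates beforehand and border them with filler colonies. Photograph after three days at 30°C and a few at 4°C.

Use weeks 8 to 10 to restreak your best 30. Keep those that are reproducibly pale, grow on glycerol (petites look white) and have raised ADE2 RNA.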